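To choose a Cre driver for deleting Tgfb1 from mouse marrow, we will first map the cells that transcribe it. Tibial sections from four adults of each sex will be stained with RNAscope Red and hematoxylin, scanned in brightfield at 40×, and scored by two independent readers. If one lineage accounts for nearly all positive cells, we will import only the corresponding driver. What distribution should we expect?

Review. This decision compares cell types that are not equally easy to see into. Wherever a faint label must be picked out from dark surroundings, the roomiest and most heavily labelled objects dominate the tally, and a widespread property can look like a speciality. Two readers will agree because the same things are hidden from both.

I therefore expect your scans to point to megakaryocytes. They are large and express strongly, whereas dots in their small neighbours are obscured by crowded blue nuclei. You could spend a year breeding a megakaryocyte-specific deletion, believing that it removes nearly all marrow Tgfb1, while many other cells go on transcribing it.

Before ruling out any population, image those same slides through a TRITC/Cy3 filter. The red product is fluorescent, and viewed this way you should expect signal in most marrow cells. Use brightfield for cell outlines and fluorescence for dot counts, with thresholds taken from a dapB negative control at identical settings and a positive-control probe to confirm RNA preservation. Naming most of the smaller lineages will also require markers. Then tabulate signal strength and percent positive separately, and choose the driver with both columns in front of you.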